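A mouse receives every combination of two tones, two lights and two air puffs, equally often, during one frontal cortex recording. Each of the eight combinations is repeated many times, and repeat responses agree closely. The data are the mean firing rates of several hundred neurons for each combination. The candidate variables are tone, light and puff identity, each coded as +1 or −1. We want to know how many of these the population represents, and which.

Suppose a neuron encodes one variable v. Its eight rates are r = b + av + noise, with baseline b and gain a. Centring removes b, and scaling to unit length removes the size of a, leaving a point near +v or −v on a sphere. Neurons sharing a variable therefore form clusters, and the correct variables should divide the neurons as those clusters do.

Counting variables by the best match can fall short when correlated candidates have neighbouring centres, or when pooled sessions smear the clusters. Here the balanced design makes every pair of candidates uncorrelated, so their directions lie 90 degrees apart. One recording with repeatable responses adds little smear. The usual best match is therefore appropriate, and the steps follow from the model.

1. Centre and normalise the task-related responses and the candidates. Add each response's mirror image, since gain can have either sign.
2. Check that clusters exist by testing whether nearest-neighbour angles are smaller than in random data processed identically. Otherwise, variables cannot be read as cell classes.
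3. Run spherical k-means over a range of cluster counts, including odd ones, to obtain partitions U. Decide beforehand how to treat two clusters, which mirroring alone can produce.
4. For each of the seven nonempty candidate subsets, assign responses to the signed variable with the highest cosine similarity, giving V.
5. Score agreement with adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is mutual information, E[MI] is its chance expectation and H is entropy.
6. Inspect the full grid of cluster and variable counts, and jackknife to check that the peak is stable.

Report the subset at the maximum as the answer, with the best subset at each other size alongside it. Expect about two clusters per encoded variable.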